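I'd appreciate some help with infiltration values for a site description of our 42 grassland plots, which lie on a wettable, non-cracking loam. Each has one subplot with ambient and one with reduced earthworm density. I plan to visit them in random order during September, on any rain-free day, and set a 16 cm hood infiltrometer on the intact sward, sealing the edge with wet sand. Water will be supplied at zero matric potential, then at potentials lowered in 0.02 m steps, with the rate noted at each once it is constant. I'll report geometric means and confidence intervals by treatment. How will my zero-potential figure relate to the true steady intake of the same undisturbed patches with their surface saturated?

Let's draw the patch twice, once under the hood and once with its surface saturated, and ask what differs. Water touches the intact sward directly in both. Our sand only seals the rim, so no contact layer throttles the flow or plugs burrows, and at zero potential the open earthworm channels can conduct.

Could starting moisture separate the two? Drier soil pulls harder at first, but we wait for a constant rate, and this loam neither repels water nor cracks. Any remaining effect should be small beside the severalfold variation that macropores typically produce, and random visiting order keeps it from tracking treatment.

Now we draw water spreading sideways beneath the hood. With an 8 cm radius, that could make intake per unit area roughly one and a half to three times the saturated conductivity, and the factor needn't cancel between treatments. But the same saturated patch loses water sideways too, so this belongs to its true intake.

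We should therefore expect the zero-potential figure to match the true steady intake of those patches closely. We can report it as steady infiltration at zero potential under a 16 cm hood, applying Wooding's analysis to the tension steps if we also want saturated conductivity.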